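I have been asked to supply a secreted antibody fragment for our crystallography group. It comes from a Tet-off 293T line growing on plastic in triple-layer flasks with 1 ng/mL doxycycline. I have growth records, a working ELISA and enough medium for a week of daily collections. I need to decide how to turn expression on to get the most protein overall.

I need these loosely attached cells to last all week, and rinsing could dislodge them. I will drain gently, slowly add warm drug-free medium without washing, and change it again tomorrow. Leaving 2 mL behind and adding 98 mL already cuts the doxycycline fiftyfold.

My measure will be ELISA concentration × volume, summed over collections and divided by area, with floating cells counted daily. The case for skipping washes rests on limited experience with vector producers, so I will check it for this protein in replicate rinsed and unrinsed flasks.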